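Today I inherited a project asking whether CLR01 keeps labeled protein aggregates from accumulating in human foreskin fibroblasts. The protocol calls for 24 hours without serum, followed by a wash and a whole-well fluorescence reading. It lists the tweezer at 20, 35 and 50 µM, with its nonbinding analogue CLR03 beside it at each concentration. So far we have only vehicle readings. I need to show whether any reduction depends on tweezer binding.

What bothers me is that every CLR03 dose exceeds 16.7 µM. Beyond that point it can reduce viability under these conditions, although CLR01 should be fine at 50 µM. Removing the binding arms does not make a molecule harmless. Damaged control wells could be dim too, and I might wrongly call the tweezer's effect nonspecific.

The onset is poorly established, so I will first titrate both compounds at 5, 15, 20, 25, 35 and 50 µM, using our seeding density, medium and timing. I will count nuclei as well as running MTT, which reflects metabolism. Each compound's ceiling will be the highest dose up to which both measures stay at 90% of vehicle or better.

Provisionally, I am adding pairs at 5 and 15 µM to test specificity. If CLR03 lowers both counts and fluorescence there, I will go lower. The three original CLR01 doses stay, compared with vehicle and accompanied by viability wells. Should only those doses work, I will write that cavity dependence is untested, since 15 µM CLR03 cannot serve as their match.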